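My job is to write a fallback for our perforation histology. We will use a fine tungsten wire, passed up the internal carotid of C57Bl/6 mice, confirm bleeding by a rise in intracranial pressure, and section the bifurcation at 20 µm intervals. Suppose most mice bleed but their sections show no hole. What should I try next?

Closer sections would help only if the hole is in the block, and we pick that block without seeing where the wire went. Unyielding objects tend to cut through corners in yielding tubes. Our wire could be leaving before the bifurcation, which would give real bleeding and intact sections however finely I cut.

With ordinary filaments, this strain usually appears to tear in the proximal intracranial carotid, probably at the sharp curve just past the skull entrance. Wire may behave differently, so I need to look. I would advance it in a few freshly euthanized mice, leave it in, take off the calvarium and follow it from the carotid canal to its exit. Because sites vary between animals, I would then collect from the canal's inner opening to beyond the bifurcation, section proximal end first, and check the bony stump whenever no hole appears.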